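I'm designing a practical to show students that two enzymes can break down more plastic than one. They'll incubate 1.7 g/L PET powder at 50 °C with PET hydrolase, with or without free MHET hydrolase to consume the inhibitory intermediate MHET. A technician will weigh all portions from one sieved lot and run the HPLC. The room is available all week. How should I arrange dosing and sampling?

Uneven student weighing is the usual fear, and your technician removes it. The subtler matter is that the cooperation you want to display depends on something accumulating first. Until it does, a partner that removes it can contribute little except whatever interference it brings. Your class could return the next day, find the mixture losing, and conclude that the enzymes never cooperate.

Free MHET hydrolase can slow PET breakdown even when added sparingly, by a mechanism not yet confirmed. At 24 hours, more helper can mean purer terephthalic acid but lower conversion, with a middle dose taking the lead only around 48 hours. This isn't seen in every laboratory, so rehearse with your own stocks. At constant PET hydrolase, try helper molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, sampling every 12 hours for at least two days. Score total aromatic products. If a crossover appears, give students the winning ratio and schedule one session on each side of it.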